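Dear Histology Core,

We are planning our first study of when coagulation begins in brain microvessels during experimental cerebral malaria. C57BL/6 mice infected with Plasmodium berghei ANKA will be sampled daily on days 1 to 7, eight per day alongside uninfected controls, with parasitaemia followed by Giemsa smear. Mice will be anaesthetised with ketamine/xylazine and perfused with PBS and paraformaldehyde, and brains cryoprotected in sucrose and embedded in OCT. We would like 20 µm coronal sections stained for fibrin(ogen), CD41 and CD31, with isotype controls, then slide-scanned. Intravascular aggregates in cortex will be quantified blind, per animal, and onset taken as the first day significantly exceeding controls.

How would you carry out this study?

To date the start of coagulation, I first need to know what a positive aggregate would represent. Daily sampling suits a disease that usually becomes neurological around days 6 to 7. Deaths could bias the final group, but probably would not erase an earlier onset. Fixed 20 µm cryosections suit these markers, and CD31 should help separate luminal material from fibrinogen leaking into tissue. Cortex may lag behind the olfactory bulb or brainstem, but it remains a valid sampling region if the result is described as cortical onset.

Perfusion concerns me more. An aggregate can be counted only if it withstands the flush, so is that likely at the very start of coagulation? Established thrombi should stay, but the earliest coagula may drift or attach only briefly. Washing them out would make the first significant day mark stable deposition, possibly days after clotting began. Identically perfused controls would give no warning.

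I would add two-photon imaging through thinned skull in living infected and uninfected mice, beginning on day 1, with fluorescent fibrinogen and a plasma label. Recordings of 15 to 45 minutes at about five sites per animal should allow bright moving coagula and stationary occlusions to be scored separately against dim plasma. I would date onset in superficial cortex from the first excess over controls in these recordings, and use the planned sections to date deposits that resist perfusion.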